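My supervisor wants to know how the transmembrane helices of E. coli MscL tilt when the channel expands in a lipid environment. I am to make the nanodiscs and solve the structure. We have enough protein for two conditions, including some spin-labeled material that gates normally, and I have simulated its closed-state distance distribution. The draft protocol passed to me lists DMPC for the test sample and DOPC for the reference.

Above all, I must replace DMPC with DSPC and assemble it well below its melting point of about 55 °C. The draft follows liposome logic, in which thinner membranes favor flatter channels. In nanodiscs both listed lipids leave MscL closed, whereas DSPC shifts it toward expanded states. Nobody has established why, although a shortage of lipid within the fixed belt could supply tension.

My starting molar ratio will be one channel to one MSP1D1 to 80 lipids, with the lipid dissolved in 20 mM cholate plus 0.05% DDM. Assembly gets 40 minutes at ambient temperature, followed by a night with adsorbent beads at 4 °C and nickel purification. DOPC remains my reference.

I will check the ensemble by DEER before freezing grids. Scaling each measured distribution P and my closed simulation Q to unit sum, I want Σ√(PQ) to be lower for DSPC on repeat measurements. If it is, I will image and sort particles initially without symmetry. Heterogeneity will probably hide side chains, but resolved helices would answer the question about tilt.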